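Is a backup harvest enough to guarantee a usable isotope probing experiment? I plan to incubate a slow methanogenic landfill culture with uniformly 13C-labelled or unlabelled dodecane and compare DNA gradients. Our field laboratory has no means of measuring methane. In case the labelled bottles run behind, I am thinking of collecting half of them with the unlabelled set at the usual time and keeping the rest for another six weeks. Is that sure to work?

The usual approach takes one harvest date from an unlabelled culture, but that does not establish when the labelled culture will grow. On uniformly 13C-labelled hexadecane, methanogenic enrichments can start many weeks late, for reasons not yet known. A single harvest can then compare different stages and recover too little labelled DNA. For your dodecane culture, that is a possibility to plan for.

No, your backup is not sure to work. Holding bottles back is the first thing to try when monitoring is impossible, but no spacing is established. Six weeks could fall before or after their active phase.

See whether you can send headspace samples in gas-tight vials to another laboratory every one to two weeks. Use at least three bottles per treatment from one inoculum, subtract methane from substrate-free controls, and harvest active bottles during each treatment's exponential rise.

If that cannot be arranged, prepare extra labelled bottles, spread the later harvests over additional months, and treat the match between growth stages as unverified.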